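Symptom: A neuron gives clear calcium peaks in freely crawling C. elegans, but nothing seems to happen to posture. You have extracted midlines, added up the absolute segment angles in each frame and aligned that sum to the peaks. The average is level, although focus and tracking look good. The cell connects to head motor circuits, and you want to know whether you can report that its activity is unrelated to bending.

**Possible cause:** Your sum combines the regular crawling wave with turning bends. Their amplitudes usually move against each other, so a worm can exchange one for the other with little effect on the sum. Switching to signed angles or phase tests may not help, because the exchange need not favor a side or a point in the cycle.

**Fix:** Measure the two kinds of bending individually.

Express each midline as θ, a vector of about 24 signed angles. Run principal component analysis on pooled wild-type frames covering both travel and turning. Keep the first two components, the eigenworms e₁ and e₂, for all your groups.

Rebuild the wave as u = (θ·e₁)e₁ + (θ·e₂)e₂. Assign everything left over, r = θ − u, to turning. Sum across segments to obtain U = Σ|uᵢ| and T = Σ|rᵢ|. Retain your original total, since adding U and T will not generally reproduce it.

Set reversals and pauses aside for their own analysis, as their calcium signals can dominate. Then redo the peak-aligned average for U, T and the total during forward movement. Try comparison windows of one to two seconds, adapted to your transients. Negligible correlation over the full recording is no reason to skip this.

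**If U and T diverge:** Activity accompanies a change in the kind of bending, provided the pattern recurs across worms and is absent with time-shifted traces and a calcium-insensitive fluorophore. The two curves are not independent evidence, and either motor output or sensory feedback could explain them.

**If both stay level:** Report no detectable change in either amplitude. A flat total does not always hide something, and the neural evidence for masking is limited to one neuron in food-deprived animals on agarose.

**Before trusting either outcome:** Verify that four components capture roughly 85% or more of the variance, that u travels along the body at a frequency tracking speed, and that T follows path curvature. Look for tracking failures among the largest residuals. Swimming and badly disrupted gaits may fail these checks.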